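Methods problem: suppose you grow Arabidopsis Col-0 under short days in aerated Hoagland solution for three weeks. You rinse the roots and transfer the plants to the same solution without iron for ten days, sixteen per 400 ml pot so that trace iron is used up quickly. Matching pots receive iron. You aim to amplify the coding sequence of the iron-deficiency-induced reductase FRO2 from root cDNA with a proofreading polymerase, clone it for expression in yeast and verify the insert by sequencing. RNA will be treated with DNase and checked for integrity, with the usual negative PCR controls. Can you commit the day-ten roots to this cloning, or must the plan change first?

The roots need only supply some intact, full-length FRO2 message, so the growth conditions matter only if they destroy the RNA or nearly abolish expression.

Consider crowding first. Each plant has 25 ml of solution, which at full Hoagland strength holds about 5 mg of nitrogen. A short-day plant of this age might gain 200 mg of fresh weight in ten days, or 20 mg of dry matter, requiring roughly 1 mg of nitrogen. General starvation is therefore unlikely. Aeration supplies oxygen, and routine topping up replaces transpired water. Nitrate uptake may raise the pH of so small a volume, but that makes residual iron less available and reinforces the treatment.

Next comes timing. FRO2 is induced within the first few days of iron withdrawal and may be past its peak by day ten. The young leaves will be chlorotic, but plants supplied with iron for three weeks should retain living roots, and the integrity check will reveal serious deterioration. One microgram of total RNA contains on the order of 10¹⁰ messenger molecules. Even at a pessimistic one in 100,000, FRO2 would contribute 10⁵ copies. If only a tenth were copied across the roughly 2.2 kb coding sequence, and a tenth of that cDNA entered the PCR, about a thousand templates would remain, which is ample. The roots of sixteen plants should yield many micrograms of RNA.

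Differences in pH or growth between the iron-free and control pots could complicate an expression comparison, but they cannot alter the coding sequence. Genomic contamination is covered by DNase treatment and the controls, and introns would make that product visibly longer. Polymerase errors or an incompletely spliced insert will show up in the planned sequencing.

None of these effects poses an appreciable risk to recovering a correct clone. The day-ten roots can be committed as planned.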